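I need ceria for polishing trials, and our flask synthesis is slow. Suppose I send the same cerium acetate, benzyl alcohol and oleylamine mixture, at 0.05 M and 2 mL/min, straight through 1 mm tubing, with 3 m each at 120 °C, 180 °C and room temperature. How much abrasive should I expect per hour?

A flask has room for whatever precipitates in it, whereas a thin tube must continually expel it. Anything left behind narrows the route for what follows. Your abrasive is that precipitate, and this mixture blocks heated tubing on its own, so an hourly figure calculated from the feed would promise powder you won't collect.

Give it boiling water as a carrier. Join water at 1.5 mL/min to your precursor in an unheated tee, and leave the outlet open, clamped in a vented receiver behind a hood shield. Steam probably prevents the blockage by driving the reacting droplets forward, so leave off any back-pressure regulator. Run that way, expect nearly a gram per hour, about twenty times a small batch's rate. Plan your polishing trials around uniform crystals of about 6 nm, rather than the flask's 3 nm.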